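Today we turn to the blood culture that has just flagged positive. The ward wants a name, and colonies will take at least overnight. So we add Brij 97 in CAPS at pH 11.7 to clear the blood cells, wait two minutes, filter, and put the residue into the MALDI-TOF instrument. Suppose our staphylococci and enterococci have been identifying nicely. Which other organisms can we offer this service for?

You might answer, "Anything with a thick wall." Yet *Cutibacterium acnes* has one and can fail completely. Meningococci often fail too. The proposed explanation is that the buffer bursts them and their contents drain through the filter, leaving nothing for formic acid to extract.

Experience differs between laboratories, so test every species you intend to report. Seed bottles containing blood, include *Escherichia coli* as a control, and compare direct results with colony results. If the control works but your target identifies only from colonies, keep that species on subculture.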